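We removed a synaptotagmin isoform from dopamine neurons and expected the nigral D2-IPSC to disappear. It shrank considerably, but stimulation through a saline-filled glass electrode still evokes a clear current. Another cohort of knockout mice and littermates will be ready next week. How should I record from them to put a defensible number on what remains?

Measure both genotypes after about eight minutes in 1 µM UK14,304. This α2 agonist curbs release from norepinephrine axons, which your electrode also fires and whose transmitter acts on D2 receptors. Your deletion leaves that input untouched. It matters little in a large littermate response, yet may make up around half of your knockout current, so untreated amplitudes overstate what survives.

Average three plateau peaks per cell, then switch to 1 µM idazoxan and confirm recovery to rule out rundown. Your number is 100 × knockout mean / littermate mean, using only the amplitudes in UK14,304, averaged by mouse.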